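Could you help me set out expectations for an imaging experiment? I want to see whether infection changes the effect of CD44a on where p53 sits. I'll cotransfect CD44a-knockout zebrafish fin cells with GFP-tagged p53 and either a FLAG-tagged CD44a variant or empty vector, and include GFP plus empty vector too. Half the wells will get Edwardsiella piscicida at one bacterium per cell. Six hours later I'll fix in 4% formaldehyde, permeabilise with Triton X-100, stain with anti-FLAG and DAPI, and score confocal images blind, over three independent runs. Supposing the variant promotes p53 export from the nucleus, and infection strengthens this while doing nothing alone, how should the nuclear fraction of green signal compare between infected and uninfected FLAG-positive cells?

If I imagine this experiment misleading me despite clean controls, my first suspect is the reporter. GFP alone cannot tell me whether tagged, overexpressed p53 travels like the native protein. The tag could alter transport, and excess p53 could saturate the export machinery. However, p53 already depends on active transport because of its size, and GFP fusions generally retain its import and export signals. The same construct is also present on both sides of the comparison. To reverse the result, the tag would have to respond to infection in the opposite direction, specifically when CD44a is present, which seems unlikely. It could affect the size of the shift, and a claim about endogenous p53 would need separate staining.

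My second suspect is that a cell in an infected well is not necessarily infected. At one bacterium per cell, even ideal random contact leaves roughly 37% of cells untouched, and actual invasion will probably be lower. If the effect requires direct contact, those bystanders will dilute the difference. That could make a weak effect hard to detect, but it would not change its direction.

Under the stated hypothesis, I therefore expect the nuclear fraction of green signal to be lower in infected FLAG-positive cells than in uninfected FLAG-positive cells. Both should lie below the p53-GFP plus empty vector cells, which should be mainly nuclear and similar with or without bacteria, while GFP alone should stay diffuse and unchanged. I would measure background-subtracted nuclear signal over whole-cell signal, using DAPI for the nuclear mask and comparing cells with similar expression. The result that supports the hypothesis is a larger drop on infection with the variant than with empty vector.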